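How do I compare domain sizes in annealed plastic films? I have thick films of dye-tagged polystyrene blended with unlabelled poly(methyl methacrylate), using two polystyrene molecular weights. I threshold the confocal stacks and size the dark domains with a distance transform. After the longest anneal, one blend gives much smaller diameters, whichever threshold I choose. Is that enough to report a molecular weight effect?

First look inside the dark domains for polystyrene droplets trapped during coarsening. The transform measures to these as though they were boundaries, losing up to about half the diameter for one central speck, possibly in just one blend. They are real polystyrene, so changing thresholds won't help. In copies of all your masks, relabel bright objects completely enclosed in 3D as dark phase, then recalculate. This fix has little testing behind it, so also measure some domains edge to edge manually, disregarding droplets. Report only the difference that survives.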